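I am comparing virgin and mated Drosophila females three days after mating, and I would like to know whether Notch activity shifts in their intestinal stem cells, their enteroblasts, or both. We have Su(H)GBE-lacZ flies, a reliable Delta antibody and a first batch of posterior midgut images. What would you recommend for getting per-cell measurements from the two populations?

The usual approach is to measure Su(H)GBE-lacZ in both populations, but it leaves stem cells at background despite their low, real Notch activity. A shift there could go unseen. Repeat the comparison with E(spl)mβ-lacZ, which labels stem cells faintly and enteroblasts strongly. Distinguish the progenitors by Delta staining, subtract the median of matching reporter-free cells from each cell's mean β-galactosidase intensity, and keep the values continuous. Before interpreting any mating effect, confirm that adult-restricted Notch RNAi eliminates the faint signal. Describe differences qualitatively, since the reporter's linearity has not been established.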